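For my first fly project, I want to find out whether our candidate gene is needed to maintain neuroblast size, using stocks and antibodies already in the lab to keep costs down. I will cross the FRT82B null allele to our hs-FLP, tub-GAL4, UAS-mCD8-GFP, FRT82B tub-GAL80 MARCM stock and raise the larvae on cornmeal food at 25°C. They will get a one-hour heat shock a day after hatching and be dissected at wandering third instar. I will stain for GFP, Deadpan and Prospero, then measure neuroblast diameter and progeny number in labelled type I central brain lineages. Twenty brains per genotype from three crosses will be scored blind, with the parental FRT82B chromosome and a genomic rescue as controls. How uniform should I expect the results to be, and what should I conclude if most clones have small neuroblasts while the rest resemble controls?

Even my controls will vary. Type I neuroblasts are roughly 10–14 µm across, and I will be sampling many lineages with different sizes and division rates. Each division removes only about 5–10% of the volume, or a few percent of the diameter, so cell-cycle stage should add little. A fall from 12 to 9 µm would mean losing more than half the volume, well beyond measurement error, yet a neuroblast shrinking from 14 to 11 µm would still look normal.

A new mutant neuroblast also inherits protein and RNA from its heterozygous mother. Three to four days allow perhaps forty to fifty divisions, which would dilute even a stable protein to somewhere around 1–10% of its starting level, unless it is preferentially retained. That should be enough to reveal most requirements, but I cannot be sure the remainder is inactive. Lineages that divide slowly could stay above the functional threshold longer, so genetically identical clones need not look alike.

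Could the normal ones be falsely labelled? GFP shows only that GAL80 has stopped acting, and none of my controls measures how often that happens without recombination. The frequency cannot be worked out from the genetics. There is experimental evidence, though not much, that central brain neuroblasts can switch off an intact tub-GAL80, producing convincing labelled lineages that remain heterozygous. Depending on the insertion, these can be a sizeable minority of clones.

I will therefore leave some siblings from each cross without heat shock and count their labelled neuroblast lineages per lobe, including empty lobes. Dividing that rate by the rate in heat-shocked larvae estimates the false fraction without new reagents, although leaky FLP could inflate it by making real recombinants.

I should expect a mixture even if every true mutant shrinks. If most neuroblasts are small and the rescue restores them, the gene is needed for normal size. A normal-looking share near my background estimate would be compatible with full penetrance. I will report every clone, and consider leftover product only for a clear excess.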